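A glance at the standard Notch reporter suggests that fly gut stem cells have no Notch activity. They actually have a little, but the reporter suits their strongly signalling neighbours, and it takes a more sensitive one to show it.

Likewise, a yeast Chk1 mutant can appear unphosphorylated on an extract blot that works for wild type, yet prove positive after enrichment and phospho-specific probing. Assays built around a large response record a small one as zero.

**Worked case**

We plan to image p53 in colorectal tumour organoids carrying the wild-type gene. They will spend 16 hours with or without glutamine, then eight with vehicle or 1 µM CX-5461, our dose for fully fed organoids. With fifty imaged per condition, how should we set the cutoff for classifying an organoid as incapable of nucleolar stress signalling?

Here incapacity is to be judged from one stimulus, calibrated elsewhere. No cutoff separates a system that cannot respond from one that needs a harder push. Deprived organoids could, like the stem cells and the mutant, be filed as negative, inflating the incapable fraction. Sharper detection solves those cases, but here the input itself may fall short.

In glutamine-deprived colorectal cultures, 1 µM can leave even pre-rRNA unchanged, whereas about 10 µM restores its fall and the p53 rise. The cause is unknown, and in organoids this remains a suspicion. First test vehicle, 1, 3 and 10 µM in both media, measuring pre-rRNA in sister wells. Set cutoffs from each medium's vehicle, and classify organoids only at a dose that lowers pre-rRNA in that medium.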